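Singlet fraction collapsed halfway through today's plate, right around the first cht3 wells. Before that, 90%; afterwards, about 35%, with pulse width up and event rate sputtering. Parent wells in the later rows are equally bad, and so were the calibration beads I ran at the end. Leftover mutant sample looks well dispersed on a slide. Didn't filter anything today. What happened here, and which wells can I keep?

You most likely have a partial clog in the sample probe or flow cell, probably from unfiltered cht3 clumps. Bad beads put the fault in the instrument, and a slide can easily miss rare aggregates.

Keep the wells acquired before the collapse, after plotting scatter and pulse width against time and dropping any borderline ones. Rerun everything afterwards, parents included, because tighter gating won't rescue disturbed flow.

Backflush, run 10% bleach for ten minutes and then water for ten, following your instrument's procedure, and repeat the beads. If they still fail, purge air and check the sheath supply and filter, then ask the facility to clear or replace the probe.

Once beads pass, strain samples through 35 to 40 µm mesh just before loading, and run mutants last with washes between.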